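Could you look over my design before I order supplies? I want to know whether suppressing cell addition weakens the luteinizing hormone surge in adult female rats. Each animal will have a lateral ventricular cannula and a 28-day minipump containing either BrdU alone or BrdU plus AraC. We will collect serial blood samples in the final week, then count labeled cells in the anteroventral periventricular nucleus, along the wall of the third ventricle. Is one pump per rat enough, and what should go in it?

Yes, one pump will do. Ventricular delivery becomes a problem for lateral targets such as the medial amygdala, where it appears neither to label nor to suppress new cells. Those targets need systemic BrdU and a separate check on the inhibitor. Your nucleus borders the third ventricle, within reach of both drugs, so keep your design.

Fill the pumps with 4.5 µg/µL BrdU in artificial cerebrospinal fluid, adding 33 µg/µL AraC for the treated group. Infuse at 0.11 µL/h for 28 days, which supplies about 12 µg of BrdU and 87 µg of AraC daily.

Assign rats randomly, confirm cannula placement, and count matched sections blind to treatment. Report the reduction as 1 − (mean AraC count ÷ mean control count), alongside the hormone profiles. Expect substantial but incomplete suppression.

When you write it up, remember that the infusion affects several periventricular regions at once. A weaker surge would be consistent with a role for new cells near the ventricles, but it would not single out your nucleus.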